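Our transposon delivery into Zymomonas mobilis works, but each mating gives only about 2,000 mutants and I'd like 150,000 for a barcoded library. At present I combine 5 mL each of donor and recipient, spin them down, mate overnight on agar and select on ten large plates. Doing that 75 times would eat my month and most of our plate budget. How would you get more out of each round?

I'd spend one round optimising the mating, then make a large batch, freeze it and plate densely. At 200 colonies per plate, your plates are nearly empty. A 15 cm plate can hold 3,000 to 5,000 small colonies, so the library could fit on 30 to 50.

1. Test plating density first. Put a tenth, a third and the remainder of one mating on separate plates. If counts scale and background stays clean, you've already cut plate use severalfold.
2. Use both parents in exponential phase, wash away donor antibiotics, and compare donor to recipient ratios of 1:3, 1:1 and 3:1.
3. Give the cells more surface. Divide the pellet among several spots or filters on well-dried agar at 30°C, since a thick paste leaves the donor short of oxygen. Try less glucose too, to limit acid and ethanol.
4. Compare six hours with overnight, followed by about two hours of nonselective recovery. Long growth can inflate counts with siblings.
5. Run the best condition from flask cultures. A fivefold gain would leave you needing 15 matings' worth, only 75 mL of each parent. Even with no gain, 375 mL of each is manageable in one batch.
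6. Pool, freeze in 15% glycerol and titre a thawed aliquot, then plate the rest at your target density. Test freezing survival during the pilot, and plate fresh if losses are large.

If efficiency stays low, restriction is a known barrier in Z. mobilis, and a restriction-deficient recipient can help if that background suits your experiments. If donor carryover limits plating density, use a DAP auxotroph such as WM3064. Liquid selection saves the most plates, but lets fast growers skew the library.

Protect barcode diversity by growing the donor briefly from a whole library aliquot, ideally with at least ten times as many barcodes as the mutants you want. Sequence a pilot pool before scaling up, because colony counts can overstate unique insertions.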